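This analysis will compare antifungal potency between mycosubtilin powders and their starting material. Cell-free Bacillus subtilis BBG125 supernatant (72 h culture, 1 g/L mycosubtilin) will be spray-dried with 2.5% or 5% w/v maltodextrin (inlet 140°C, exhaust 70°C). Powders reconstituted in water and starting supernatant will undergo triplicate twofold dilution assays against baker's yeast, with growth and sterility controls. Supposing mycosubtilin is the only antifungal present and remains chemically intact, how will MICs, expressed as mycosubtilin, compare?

The expectation is that both powders will give the same MIC as the starting supernatant. If mycosubtilin is the only antifungal and survives intact, a given concentration should inhibit the yeast equally whether or not it has been dried. Material lost on the dryer walls will lower the yield without changing the potency of what is recovered.

Maltodextrin could undo this if it held mycosubtilin away from the yeast membrane or substantially changed yeast growth. The feeds contain 25 or 50 g of maltodextrin per gram of mycosubtilin, but the two are diluted together in the assay. Taking a rough MIC of 10 mg/L, the deciding wells would contain only 0.25 or 0.5 g/L of maltodextrin. That is osmotically negligible and adds little food beside the roughly 20 g/L of glucose in common yeast media, especially as baker's yeast uses longer dextrins poorly. Maltodextrin is also hydrophilic and dissolves readily, so it should release the lipopeptide on reconstitution, and any weak association will diminish on dilution.

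Concentrations will be calculated from each powder's mycosubtilin content. The carrier alone limits that content to about 3.8% or 2% by weight, and medium solids will lower it further. MICs per gram of powder will therefore be higher for the 5% formulation, a difference that disappears when they are expressed as mycosubtilin.

The MIC will be read as the lowest concentration preventing visible growth, provided that the growth controls are turbid and the sterility controls remain clear. A difference of one twofold step is ordinary assay variation and will count as agreement.

The straightforward reading holds. Expressed as mycosubtilin, MICs for the 2.5% powder, the 5% powder and the starting supernatant should match to within one dilution.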